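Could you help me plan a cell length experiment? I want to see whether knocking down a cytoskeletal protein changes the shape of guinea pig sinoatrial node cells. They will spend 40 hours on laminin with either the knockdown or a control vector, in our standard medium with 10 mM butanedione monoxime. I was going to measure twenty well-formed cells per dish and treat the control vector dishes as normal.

First establish that your control cells keep their shape. With butanedione monoxime (BDM), adult mouse node cells lose length and become rounded by 40 hours, as untreated cultures do. Picking well-formed cells finds the few exceptions, and could also hide your knockdown's effect.

1. Share about three pilot isolations among no supplement, BDM, 20 µM (S)-nitro-blebbistatin and about 6.5 µM blebbistatin. The nitro compound is the leading candidate because it protects both length and spindle fraction in mouse cells. Ordinary blebbistatin protects length but loses a few spindles.
2. Capture randomly placed, wide fields at 0 and 40 hours, and log cells per field to detect detachment.
3. Score 100 × elongated cells / all cells, counting the rounded ones. Pair this with midline length, specifying whether rounded cells contribute.
4. Choose the condition that best maintains both measures, size the main experiment from the pilot's variability, and score the knockdown the same way.

Do not skip the pilot. Experience varies between laboratories even for mouse cells, and guinea pig cells may need different doses.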